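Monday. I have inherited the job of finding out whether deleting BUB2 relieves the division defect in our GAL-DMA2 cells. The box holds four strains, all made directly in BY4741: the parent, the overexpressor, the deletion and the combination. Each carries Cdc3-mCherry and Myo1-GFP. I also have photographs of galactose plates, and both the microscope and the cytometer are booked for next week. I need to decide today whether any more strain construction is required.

A suppression result can depend on whether Bud4, which stabilizes split septin rings, is full length. That matters in W303, where people repair the native frameshift to get good movies and can thereby change whether a suppressor restores division. There I would want every genotype with both alleles.

These strains are BY4741, an S288C derivative whose BUD4 is already intact. Nothing needs repairing, and the cells I film will have the same genotype as those I stain and spot. The four strains are enough.

I will arrest them in G1 in raffinose, add galactose half an hour before release, and collect DNA samples into the second cycle. First I need to see the overexpressor fail to divide. Then I can ask whether the combination regains a 1C peak or piles up at 4C. Frames every two minutes will show septin clearance and myosin constriction, and fresh dilution spots will cover longer-term growth. I will keep next week's bookings and start streaking the strains today.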